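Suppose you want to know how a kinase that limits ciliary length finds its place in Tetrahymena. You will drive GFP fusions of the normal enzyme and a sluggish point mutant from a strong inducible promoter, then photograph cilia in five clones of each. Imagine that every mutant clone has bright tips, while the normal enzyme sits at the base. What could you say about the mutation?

So far, you could describe only that fusion. In this organism, an overproduced, weakened kinase collects at tips with GFP, yet occupies base and shaft without tip enrichment with mCherry. The active kinase favors the base with either. That's qualitative evidence from one mutant, but you can see why a well-behaved wild type clears nothing. Nor do five clones, since they share the label.

So put an unrelated monomeric tag on both proteins. Hold promoter, linker, fusion position and strain constant, and check that the new wild type is active. Image all four together at similar expression, plot intensity from base to tip, and compare mutant with wild type under each tag.

Take the features one at a time, because spreading along the shaft can survive when the bright tip doesn't. If the tip survives, study trafficking, remembering that you're overproducing. If it vanishes, call it tag-dependent. You don't know which tag is right, so try staining the untagged mutant at that level, alongside cells lacking the antigen. Meanwhile, claim only what both tags show.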